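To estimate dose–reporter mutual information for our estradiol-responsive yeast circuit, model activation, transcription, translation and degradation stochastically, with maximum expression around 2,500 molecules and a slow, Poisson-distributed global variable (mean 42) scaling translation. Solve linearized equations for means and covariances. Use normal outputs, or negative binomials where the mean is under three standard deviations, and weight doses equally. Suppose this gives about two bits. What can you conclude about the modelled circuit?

The obvious reading is that a single cell's reporter level carries enough information to distinguish about four estradiol levels, when the doses are equally likely.

That figure rests on linearized rates and on distributions rebuilt from two moments, so could it be an artefact of the approximation? It could if the true outputs were strongly bimodal, or if fluctuations were large enough to sweep across sharp bends in the rate laws. Those problems usually come from positive feedback, very slow promoter switching or very small numbers of a molecule feeding a nonlinear step. The model as described is a simple activation and expression cascade, with no such switch specified.

The numbers are also favourable. The global variable has a coefficient of variation of 1/√42, or about 15%, and is nearly normal. It multiplies translation, so linearization drops a product of two modest fluctuations, which is a small correction. At 2,500 molecules, simple counting noise is only about 2%, and although translational bursts add to that, the well-induced outputs should be smooth, single peaks. Skew matters most near zero expression, and that is where the method switches to negative binomials, which are nonnegative and suit bursty production.

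Mutual information is fairly forgiving of the errors that remain, because it depends roughly on the logarithm of the output range relative to the noise. Misjudging every standard deviation by 10% would shift it by roughly 0.15 bit at most. Gaining or losing a whole bit would require widths wrong by about twofold, which these approximations are very unlikely to produce here.

The straightforward reading holds. The modelled circuit transmits about two bits under equal dose weighting, giving a graded response with roughly four distinguishable levels in single cells.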